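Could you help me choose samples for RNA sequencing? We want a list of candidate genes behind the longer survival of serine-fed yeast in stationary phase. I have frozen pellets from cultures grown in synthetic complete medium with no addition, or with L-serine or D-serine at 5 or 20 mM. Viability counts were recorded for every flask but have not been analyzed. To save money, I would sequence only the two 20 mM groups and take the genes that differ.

That contrast could cancel survival responses shared by both isomers. D-serine can extend lifespan at 10–30 mM, less than L-serine, despite neither replacing it nutritionally nor shifting pH at 10 mM. At 5 mM, expect only L-serine to help.

Evidence across strains is lacking, so analyze your viability counts first, comparing each isomer with untreated cells at each dose. Then sequence all five groups. Use L versus untreated for the whole response, D versus untreated for potentially shared responses, and L versus D for stereospecific ones. Test candidate deletions at both doses, because the higher one can mask pathway dependence.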